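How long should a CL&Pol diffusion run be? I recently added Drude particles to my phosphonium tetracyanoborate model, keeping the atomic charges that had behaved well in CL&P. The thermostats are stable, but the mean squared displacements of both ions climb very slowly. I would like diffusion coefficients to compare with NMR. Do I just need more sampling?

Most people would extend the run, but that cannot repair faulty charges. If yours are CHELPG, polarization can aggregate tetracyanoborate and cut diffusion roughly four- to sevenfold, however well CL&P behaved.

Compute atomic dipole moment corrected Hirshfeld (ADCH) anion charges in Multiwfn, average equivalent atoms, keep the total at −1, and rebuild the Drudes from that topology. Confirm that only cation–anion Lennard-Jones well depths are scaled, then rerun with nothing else changed. Evidence for this fix is limited, so check that close anion–anion contacts recede and that density and diffusion match experiment.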